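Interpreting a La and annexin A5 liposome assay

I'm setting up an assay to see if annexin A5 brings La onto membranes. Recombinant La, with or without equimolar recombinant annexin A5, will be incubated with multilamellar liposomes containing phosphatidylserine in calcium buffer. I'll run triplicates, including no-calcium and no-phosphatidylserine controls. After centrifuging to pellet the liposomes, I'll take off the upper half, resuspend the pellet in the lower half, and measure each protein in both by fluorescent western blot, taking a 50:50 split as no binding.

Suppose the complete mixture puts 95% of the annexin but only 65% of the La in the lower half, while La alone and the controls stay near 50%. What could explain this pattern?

I'll first convert the splits into bound fractions. Free protein divides equally between the halves, so the bound fraction is the lower share minus the upper. That gives 90% of the annexin and 30% of the La, or about one La per three bound annexins.

Could annexin simply be improving liposome recovery? For that to explain the shift, La would have to bind liposomes on its own, with those liposomes staying almost evenly suspended until annexin was added. Multilamellar liposomes pellet readily, especially with phosphatidylserine and calcium, and collecting the whole lower half tolerates a loose pellet. Even a rise in recovery from 70% to 100% would only move La from about 60% to 65%, so I can't get a 50% baseline that way.

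I also wonder about the two proteins precipitating together in calcium. That should happen without phosphatidylserine too, though, and that control stays near 50%.

So I read this as annexin A5 recruiting La to membranes in a calcium- and phosphatidylserine-dependent way. The unequal percentages are unsurprising, because annexin binds the lipid tightly while La depends on a second, probably weaker, interaction that equimolar mixing needn't saturate. Crowding on packed annexin, or a partly inactive La preparation, could also limit recruitment. To separate these, I'd raise annexin and lipid together at fixed La. Limited affinity or space predicts that La's lower-half share will climb towards 100%, whereas an inactive fraction predicts an early plateau.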